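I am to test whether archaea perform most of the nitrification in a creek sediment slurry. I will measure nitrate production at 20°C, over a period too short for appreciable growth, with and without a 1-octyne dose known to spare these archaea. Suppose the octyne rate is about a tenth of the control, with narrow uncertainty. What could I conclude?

Ammonium released from sediment would distort rates based on ammonium loss, but I am measuring nitrate.

More interesting is my reliance on an unverified off switch, since leftover activity raises a supposed baseline. Fly genes for potent Wnt signals can kill without their activator, probably through slight leakage. Sediment bacteria can likewise keep working under octyne and pass for archaea, so an exact share would require bacterial amoA growth checks and an estimate of inhibition.

But could escape reverse my answer? It only adds to the octyne rate. With perfect inhibition archaea contribute about a tenth, and with imperfect inhibition they contribute less. I will run the comparison as planned and, given that result, report octyne-resistant nitrification as an upper bound that makes archaea minor contributors in this slurry.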